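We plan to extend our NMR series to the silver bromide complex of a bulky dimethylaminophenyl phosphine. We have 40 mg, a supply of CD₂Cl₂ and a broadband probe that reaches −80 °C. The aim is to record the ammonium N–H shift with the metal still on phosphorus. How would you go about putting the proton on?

You would be adding acid to a complex whose metal exchanges readily and can form a very insoluble salt. In such systems even slight dissociation can run to completion, because the solid leaves solution and the released ligand takes up the proton. The acid's anion may then decide whether the complex survives.

For the corresponding chloride, triflic acid gives AgCl and a phosphonium salt even near −70 °C. Cold HCl preserves the Ag–P bond, apparently because the extra chloride binds silver to make an ammonium/P–AgCl₂⁻ zwitterion. Silver bromide is also very insoluble, so I suspect that a weakly coordinating acid would leave you studying a metal-free ligand. That is an extrapolation from one ligand and a different halide.

Choose an acid whose anion can bind silver. I would try HBr, since HCl would mix the halides. Record reference spectra on 10 mg, add one equivalent in a dry ice bath, and acquire at −70 °C. If the ³¹P signal is featureless, warm in small steps. The chloride resolves between −60 and −50 °C and decomposes above that, but you must find your own window. Success should show as an N–H signal together with a ³¹P doublet that survives proton decoupling.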